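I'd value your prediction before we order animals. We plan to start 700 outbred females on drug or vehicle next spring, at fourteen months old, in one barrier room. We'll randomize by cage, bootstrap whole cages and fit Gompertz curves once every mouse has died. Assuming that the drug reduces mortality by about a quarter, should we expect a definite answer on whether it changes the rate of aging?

Most people would worry that cage mates aren't independent, but resampling whole cages takes care of that.

What concerns me is that every resample comes from the same run. Resampling measures variation among the things sampled, and is blind to circumstances common to them all. Neuroscientists see this when matching neural network layers to brain regions: the winning layer holds up under resampling, then changes when they measure similarity another way.

Your mice will share a season, a room and a history. You may get a very definite answer, but its interval will omit variation between cohorts, and I can't predict which way it would move. Extra early deaths on the drug can flatten the fitted slope, while unusually few can steepen it. That compensation is probably part of the trouble, though real dependence on husbandry is also possible.

A cohort can therefore divide the benefit between slope and baseline with overwhelming significance, and its successor divide it quite differently at the same hazard ratio. Make the Cox estimate and survival curves your primary results. Present baseline hazard and doubling time together as descriptive. Budget now for an independent cohort, fit it separately, and claim an altered aging rate only if a similar slope change appears again.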